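When is a hole a fat cell? In sections of bone grafts, a round gap may mark dissolved fat, or it may be something else, probably residual implantation gel. Counting every gap exaggerates fat formation, so identity has to be confirmed by staining.

Boundaries are equally ambiguous. A program measuring pores in a gel stops at the nearest solid material, even if that is only a droplet floating within the pore, and so underestimates the diameter. In each case an incidental object satisfies a purely geometric definition.

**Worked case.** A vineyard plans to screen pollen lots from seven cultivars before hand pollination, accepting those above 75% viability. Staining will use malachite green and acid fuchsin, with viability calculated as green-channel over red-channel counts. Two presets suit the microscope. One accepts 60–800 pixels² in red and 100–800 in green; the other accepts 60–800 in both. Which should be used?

Each preset defines a grain geometrically, so ask what else fits the definition. Corresponding to the gap and the droplet are small fuchsin-positive blobs, probably expelled cytoplasm, on viable grains of certain cultivars. They register in green alone, so this error is upward. With one counted blob per ten viable grains, a 70% lot would pass at 77%.

Choose the first preset. Its low red minimum is meant to retain aborted grains, and its higher green minimum to reject blobs. Confirm the numbers by measuring hand-classified objects from all seven cultivars. The red limit must lie below the smallest aborted grains and the green just below the smallest viable ones. Adjust them if necessary, and check each cultivar against a manual count before accepting lots.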